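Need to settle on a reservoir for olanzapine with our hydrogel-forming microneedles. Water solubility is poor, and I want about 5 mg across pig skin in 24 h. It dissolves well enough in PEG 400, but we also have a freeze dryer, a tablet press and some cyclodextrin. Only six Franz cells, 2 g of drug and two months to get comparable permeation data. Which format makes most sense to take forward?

I'd take forward a freeze-dried wafer with hydroxypropyl-β-cyclodextrin. It helps keep olanzapine dissolved in the swollen hydrogel and is easy to mount reproducibly. Neat PEG 400 swells the arrays poorly, can leak, and risks precipitation as water enters.

Spend the first two weeks on phase solubility and wafer trials, using about 300 mg of drug. Check your cyclodextrin, since native β-cyclodextrin is much less soluble. Start with 10 to 15 mg of olanzapine per wafer, because delivery will be incomplete, and compare 1:1 and 1:2 molar ratios, roughly 45 and 90 mg of cyclodextrin per 10 mg of drug. If it won't dissolve, try aqueous tert-butanol or mild acidification with tartaric acid. Choose a wafer that fits the array and dissolves within minutes in a few drops of buffer.

If the wafers are fragile or bulky, compress the freeze-dried powder with about 5% crospovidone. Keep PEG as the fallback if cyclodextrin cannot carry the dose. In that case, clamp a rigid open grid over the array and a thin spacer, since a loose weight under liquid can let the needles lift out before they swell.

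Run three wafers against three tablets, then repeat on another skin, leaving time for confirmation and needle-free controls. Wet each reservoir with the same 20 µL of water. If you reach only 2 to 3 mg, increase patch area.

Verify receiver solubility first, as 5 mg in 12 mL would saturate plain PBS. Add cyclodextrin, replace large volumes, and protect samples from light.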